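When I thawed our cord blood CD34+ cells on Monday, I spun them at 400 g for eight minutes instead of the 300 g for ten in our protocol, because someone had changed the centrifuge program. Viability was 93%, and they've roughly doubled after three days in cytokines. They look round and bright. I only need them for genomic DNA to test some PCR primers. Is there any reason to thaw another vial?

No, there's no reason to thaw another vial. Eight minutes at 400 g is within the normal range for CD34+ cells, and 93% viability with a doubling by day three says they're healthy. The spin won't have affected their DNA.

You can harvest whenever it suits you:

1. Pellet about 100,000 to 200,000 cells and wash once in PBS.
2. Extract on a spin column and elute in about 50 µL, or freeze the pellet for later. Expect up to about 0.6 µg per 100,000 cells.
3. Use 10 to 20 ng per PCR, ideally measured by Qubit, since NanoDrop is unreliable at low concentrations.

Freeze any spare cells as pellets at −80 °C so the next primer test doesn't cost you a vial.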